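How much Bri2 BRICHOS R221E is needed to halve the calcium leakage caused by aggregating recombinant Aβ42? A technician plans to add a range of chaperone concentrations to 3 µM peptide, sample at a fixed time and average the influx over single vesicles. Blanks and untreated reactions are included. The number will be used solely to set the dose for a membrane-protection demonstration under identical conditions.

Divide each blank-corrected influx by the untreated value. Influx reflects roughly oligomer number times activity per oligomer, so this ratio, R, combines changes in both. Protection is 1 − R.

Separating the factors matters when assigning oligomers to a nucleation pathway, because BRICHOS suppresses the strongest Aβ42 oligomers in this assay even after assembly. Setting a protective dose needs only their product, which is measured directly, whichever factor falls. Plot R against chaperone concentration, interpolate to R = 0.5 and use that dose.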